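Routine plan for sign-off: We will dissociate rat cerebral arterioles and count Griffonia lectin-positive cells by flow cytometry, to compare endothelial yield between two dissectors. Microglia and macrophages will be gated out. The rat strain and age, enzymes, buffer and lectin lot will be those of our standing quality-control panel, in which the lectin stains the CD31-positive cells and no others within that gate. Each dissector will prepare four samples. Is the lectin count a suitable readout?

Review: Yes, it is. The concern with this lectin arises in rat brain arterioles dissociated with Liberase TM and trypsin and stained in EDTA-containing buffer, where it can label smooth muscle and leave the endothelium negative. Results differ from lab to lab, which is why each group should compare it with CD31 in its own preparation.

Your quality-control panel is that comparison. It shows that the lectin marks CD31-positive cells and spares the others, with the same animals and reagents that you will use here. Whether the contrary pattern comes from species, protease treatment or buffer makes no difference to this plan, because you have direct evidence of what is labelled under your conditions.

Keep your usual controls, gate on live single cells, and retain the microglia and macrophage exclusion. Apply the same lectin threshold to both dissectors' samples and normalise to the amount of starting tissue. A new enzyme, buffer or lectin product would call for a fresh co-stain, but you are changing none of them. Go ahead and report the lectin-positive counts as endothelial yield.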